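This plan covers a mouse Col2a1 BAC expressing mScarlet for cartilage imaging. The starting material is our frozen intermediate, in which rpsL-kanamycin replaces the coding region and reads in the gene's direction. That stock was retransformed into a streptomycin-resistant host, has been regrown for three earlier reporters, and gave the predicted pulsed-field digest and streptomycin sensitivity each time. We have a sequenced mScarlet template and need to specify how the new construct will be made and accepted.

Cassette orientation becomes a concern when a stable intermediate has yet to be recovered. At human transthyretin, for example, the cassette must oppose the gene, and an untested locus warrants building both versions. Here, the very intermediate we need already propagates intact. We will use it as it stands and carry out the ordinary exchange.

1. We will streak the stock with selection for the backbone and cassette. A single colony will receive the routine digest and streptomycin sensitivity check, since selection in the next stage depends on functional rpsL.

2. We will amplify mScarlet in the direction of Col2a1. The forward primer will contain the 50 sense-strand bases before the original start codon, followed by the beginning of the reporter. The reverse primer will contain the reverse complement of the 50 bases after the original stop codon, followed by the reverse complement of the reporter's end.

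3. We will restore and induce the recombineering functions, electroporate the purified product, and allow recovery without kanamycin. Cells will be plated on streptomycin with the backbone antibiotic, alongside a control that received no DNA.

4. We will screen colonies by PCR across both reporter junctions. Streptomycin resistance alone is insufficient, because mutation or deletion of the cassette's rpsL also permits growth.

5. We will electroporate DNA from positive colonies into fresh cells to separate the finished BAC from residual intermediate. The resulting clones should be kanamycin sensitive.

6. We will repeat the restriction digest with pulsed-field electrophoresis and sequence the whole insert and both junctions.

A clone will be accepted when its digest matches the prediction and its sequence shows intact mScarlet reading in the gene's direction. Building a reversed intermediate would add work without resolving any open question.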